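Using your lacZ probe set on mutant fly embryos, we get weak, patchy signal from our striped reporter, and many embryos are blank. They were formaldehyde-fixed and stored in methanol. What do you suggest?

Start by running your mutants beside embryos carrying the same reporter in a wild-type background, adding a proven probe for an endogenous gene such as ftz or eve in a second channel. My first suspect for the patchiness is uneven fixation or probe access, but the blank embryos may be true negatives. Methanol storage at -20°C is normally fine for months.

If both probes are poor, work on the sample preparation. Dechorionate a fresh collection completely, fix for 20 to 25 minutes in 4% formaldehyde with an equal volume of heptane while shaking hard, and keep only embryos that sink after methanol devitellinization. Rehydrate gradually and use RNase-free solutions. Keep to about 20 to 30 microliters of embryos per tube, moving freely, since clumps stain unevenly. If your protocol includes proteinase K, titrate it, because both too little and too much cost signal.

If the endogenous probe works and lacZ is poor only in the mutants, look at the genetics. A single heterozygous parent passes the reporter to only half the embryos, and if the reporter is on a balancer, homozygous mutants should be blank. Use DAPI to score only embryos at the expressing stage, excluding unfertilized or arrested eggs. Weak or broken stripes in correctly staged carriers may be your phenotype, especially if the gene acts upstream of the enhancer. Even a balancer's ftz-lacZ may go undetected in embryos lacking maternal grainyhead, so if fewer embryos stain than your cross predicts, confirm genotype with an independent marker before calling the blanks homozygotes.

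If only lacZ is poor in both backgrounds, check that the detection reagents match the probe set and that your construct contains the full region it targets. Then hybridize overnight with two to four times the probe concentration, and verify the temperature and formamide concentration. A far-red label helps with weak signal because yolk autofluorescence is strong in the green channel.

Anti-beta-galactosidase staining is a useful fallback, although the protein appears later and persists longer than the RNA. If it shows good stripes while the probe still fails, send us the lot number, construct details and control images so we can investigate the probe set.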